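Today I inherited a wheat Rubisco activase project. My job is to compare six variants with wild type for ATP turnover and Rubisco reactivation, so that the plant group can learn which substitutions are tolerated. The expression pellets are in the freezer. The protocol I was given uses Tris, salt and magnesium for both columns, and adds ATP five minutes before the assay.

Activase is an AAA-ATPase, so purification without nucleotide might make a sound variant look broken or a faulty one look normal. I cannot count on that late ATP to erase the history.

I will halve every pellet, wild type included, and purify one portion without nucleotide and the other with 1 mM ADP from lysis onward. After Bradford quantification, I will equalise assay ADP and compare variants with wild type within each condition. Since the precedent is a single enzyme, I will pilot both routes first. I will call substitutions tolerated only after seeing both results.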